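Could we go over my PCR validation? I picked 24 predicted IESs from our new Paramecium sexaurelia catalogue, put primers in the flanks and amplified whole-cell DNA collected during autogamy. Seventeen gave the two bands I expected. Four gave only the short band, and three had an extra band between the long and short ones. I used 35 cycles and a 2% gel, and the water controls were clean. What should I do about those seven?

All seven could still be real IESs. The four short-only results most likely reflect template competition, and the three middle bands are probably heteroduplexes.

Even during autogamy, old MAC fragments supply most of your template, and the shorter product also amplifies better. Check whether those four are among your longest IESs, then pair a flanking primer with one inside each IES, or across its boundary if it is very short. Run one of the seventeen with the same design as a positive control. For these AT-rich templates, extension at 62 to 65 °C for about two minutes per kb often helps. If they stay negative, try the DNA used to build the catalogue, or DNA from PGM-silenced cells. Failure there too would make me suspect a false call or primers amplifying a paralogue, so check primer specificity and read support at both IES ends.

Heteroduplexes form in late cycles, when long and short strands anneal to each other, and 35 cycles encourages that. The quickest test is to dilute the product tenfold into fresh mix, run three more cycles and load it beside the original, matching the DNA amounts. If the middle band fades relative to the others, you have your answer, and 25 to 28 cycles should reduce it in future.

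If a middle band persists, cut it out, clone it and sequence several colonies. A heteroduplex will yield the ordinary long and short forms. A true intermediate missing a TA-bounded segment suggests an alternative excision boundary or a nested IES, while different flanking sequence points to a paralogue, which is plausible given the genome duplications in this group. Run vegetative DNA alongside, since a band specific to autogamy could be an excision intermediate.

I would do the three-cycle test today and order the four internal primers. For now, record seventeen as confirmed and seven as unresolved, because counting them as false positives would probably understate your catalogue's accuracy.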